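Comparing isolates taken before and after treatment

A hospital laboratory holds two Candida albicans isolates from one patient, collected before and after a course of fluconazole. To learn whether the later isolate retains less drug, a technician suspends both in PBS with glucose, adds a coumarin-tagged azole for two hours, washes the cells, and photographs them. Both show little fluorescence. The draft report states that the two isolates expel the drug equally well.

The telling detail is that the cells met the probe in buffer. PBS suits rhodamine 6G, but coumarin-tagged azoles can leave even susceptible cells unlabeled there, regardless of glucose, probably because visible accumulation requires growth. Dilute overnight cultures 1:50 into YPAD, shake for two hours at 30 °C, then add 1 µM probe for two more. Avoid longer exposures, because this active drug can boost its own uptake, apparently through membrane damage. Neither mechanism is proven. Include a known susceptible strain, and interpret darkness only when that strain lights up.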